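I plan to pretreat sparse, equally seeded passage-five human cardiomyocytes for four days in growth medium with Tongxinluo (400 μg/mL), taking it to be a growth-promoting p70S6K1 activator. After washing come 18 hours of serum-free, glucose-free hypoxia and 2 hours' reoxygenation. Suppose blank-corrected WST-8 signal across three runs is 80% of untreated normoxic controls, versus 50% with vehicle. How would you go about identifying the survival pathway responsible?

WST-8 reports the total reducing activity in a well, which depends on both the number of living cells and the activity of each. Reading it as survival assumes that the groups entered hypoxia with equal amounts of cellular material. Here they were equal only at seeding, four days earlier.

Division during serum-free, glucose-free hypoxia or the brief reoxygenation should be negligible, but the pretreatment is different. Cardiomyocyte cultures expanded to passage five are proliferative, unlike mature myocytes, and these have space, growth medium and a presumed growth stimulant. The ratio of 80 to 50 is 1.6, which requires only about 0.7 extra doublings over four days. Wells starting at 160% of control and losing half their signal would finish at exactly 80%, with no protection at all. Cell enlargement through p70S6K1 would reduce the extra division needed. An effect of that size is plausible, and washing does not remove it.

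Going straight to inhibitors would compound the problem. Rapamycin or p70S6K1 knockdown during pretreatment could abolish the extra growth and appear to identify a survival pathway.

The result therefore does not yet establish protection, and growth could explain much or all of it. The first step is to give Tongxinluo and vehicle their own matched normoxic controls, count cells immediately before hypoxia, and measure death directly, using live and dead counts that include detached cells or LDH release as a fraction of total. Replating pretreated cells at equal density would also help. If Tongxinluo normoxic wells read about 160% and the fractions dying are equal, there is no survival effect to explain. If fractional death does fall, the next step is to measure p70S6K1 and S6 phosphorylation and inhibit the pathway only around hypoxia and reoxygenation, with inhibitor-only controls, followed by inducible knockdown and rescue.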